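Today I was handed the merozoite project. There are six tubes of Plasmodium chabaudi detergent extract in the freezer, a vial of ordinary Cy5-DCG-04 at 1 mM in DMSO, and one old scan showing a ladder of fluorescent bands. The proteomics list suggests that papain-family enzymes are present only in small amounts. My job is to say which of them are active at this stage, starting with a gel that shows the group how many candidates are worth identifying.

A whole ladder seems too much for a few rare enzymes. What exactly is in that vial? The ordinary probe has an ethyl ester next to the epoxide. That is useful for crossing membranes, but I have no membranes to cross, and I cannot rely on the extract's esterases to remove it. The ester can tag many other proteins, so most of the ladder could be background.

I could simply add an inhibitor lane. That would tell me which bands to distrust, but they would still cover any weak real ones. Longer labelling might make matters worse. What I need is the free acid, whose carboxylate probably helps seat it in the active site, as in E-64.

So my first job at the bench is hydrolysis. I will put 1 µl of stock into 8 µl of water, add 1 µl of 100 mM NaOH, and leave it in a drawer for one hour. That makes 100 µM probe in 10 mM NaOH and 10% DMSO. I must set a timer, since prolonged base can harm both dye and epoxide.

Meanwhile I will bring the extract to 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and divide it into four equal 50 µl portions. Two get 10 µM ALLN for 30 minutes. One inhibited and one uninhibited portion then receive 0.5 µl of fresh acid, and the remaining two receive ester at the same final 1 µM. Carryover is just 0.1 mM NaOH. After an hour in the dark at room temperature, I will heat them in reducing SDS buffer, run them together and scan.

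The case for the acid is only qualitative, so I want to see for myself that insensitive bands fade while sensitive ones stay. Only competed bands become candidates. Weak ones will call for a time course to maximise signal over background. If hydrolysis abolishes them, I will check the probe's mass for the expected 28 Da loss.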